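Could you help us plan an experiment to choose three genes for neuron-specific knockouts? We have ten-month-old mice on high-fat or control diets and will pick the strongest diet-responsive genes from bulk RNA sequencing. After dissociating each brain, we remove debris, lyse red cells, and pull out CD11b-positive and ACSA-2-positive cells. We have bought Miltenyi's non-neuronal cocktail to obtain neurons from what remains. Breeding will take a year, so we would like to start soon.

Establish which cells you are sequencing before you choose genes. The cocktail can give at least 90% neurons, but endothelial cells and oligodendrocytes sometimes escape labeling. If their share differs between diets, their genes will look regulated, and you could spend a year deleting a gene that neurons barely express.

Run a pilot on age-matched mice, using ice-cold DPBS with calcium, magnesium and 0.5% BSA.

1. Spin the ACSA-2-negative cells at 300 × g for 10 minutes at 4°C and resuspend them in 80 µL.
2. Mix in 20 µL of cocktail and hold for 5 minutes at 2–8°C.
3. Without washing, add 20 µL of anti-biotin MicroBeads and hold for another 12 minutes at 2–8°C.
4. Make up to 500 µL, apply to a rinsed LS column in the magnet, and keep the flow-through plus two 1 mL washes.
5. Compare Pecam1 and Cldn5 with Map2 and Tubb3 by RT-qPCR. Include Olig2, Aif1 and Gfap for glia, and Kcnj8 and Rgs5 for pericytes.
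6. If endothelium persists, repeat with **10 µL of CD31 MicroBeads added at step 3**. These do not target pericytes. If oligodendrocytes persist, try removing them with anti-O4 MicroBeads before the cocktail.
7. Count the cells and quantify their RNA. Recovery can run from a few tens of thousands to several hundred thousand or more. Below roughly 100 ng, use one low-input method throughout, such as 3′-end sequencing with unique molecular identifiers. Rare transcripts may still go undetected.

Experience differs among laboratories, and the benefit of CD31 beads is poorly documented. Verify it by treating only half of a suspension, pooling brains if necessary. Each one-cycle gain in Ct(Cldn5) − Ct(Map2) means about half as much relative endothelial signal. If contamination remains, titrate the beads while tracking neuronal recovery. Then use the same final procedure for both diets.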